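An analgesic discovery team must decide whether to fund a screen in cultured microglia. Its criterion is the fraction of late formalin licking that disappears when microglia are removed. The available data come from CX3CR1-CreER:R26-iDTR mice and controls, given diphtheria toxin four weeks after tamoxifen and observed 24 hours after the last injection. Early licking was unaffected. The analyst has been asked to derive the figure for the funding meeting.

The usual calculation is F = 1 − (ablated mean / control mean), but here it credits microglia with the effects of every cell the toxin removed. Even four weeks after tamoxifen, that includes pain-promoting macrophages in the dorsal root ganglia. Unchanged early licking offers no reassurance, as macrophage depletion can spare it too.

Let S, G and P be cell densities in spinal cord, ganglia and paw skin, each divided by its control. Licking may depend on all three, so F speaks for microglia only when S is low, G ≈ 1 and P ≈ 1.

The tamoxifen interval takes care of P. G returns to about one on the third day after the final injection, while S stays low through the fourth. At 24 hours, S and G were probably both low, and no known correction separates them.

The team should therefore repeat formalin on day 3 in fresh mice, measure S and G by Iba1 staining and P by F4/80 in those animals, and only then calculate F. A pilot covering days 2–4 is prudent because the recovery data are limited. Even the new figure includes brain microglia and assumes that repopulated macrophages behave normally.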